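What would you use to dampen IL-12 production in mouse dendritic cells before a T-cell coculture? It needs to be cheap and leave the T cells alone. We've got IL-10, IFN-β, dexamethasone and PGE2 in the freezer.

I'd use IL-10, since you already have it, it suppresses IL-12 reliably and it washes out easily. Give 10 to 20 ng/ml for an hour or two before your maturation stimulus and leave it in during overnight stimulation. That takes only 100 to 200 ng per 10 ml.

All four can act directly on T cells, so wash the dendritic cells three times, then recount and plate equal viable numbers. IL-10 can also lower MHC II and CD86, so check both before attributing a T-cell effect to IL-12.

Dexamethasone at about 100 nM is cheaper for large experiments, but impairs maturation more broadly and can reduce yield. PGE2 at about 1 µM tends to preserve costimulation better, although it can favour IL-23 and Th17 responses. I'd skip IFN-β because its effect depends heavily on timing and dose.

On the first run, measure IL-12 before washing and again from the coculture, since CD40L on T cells can restimulate production. To check carryover, put the final wash on T cells stimulated with anti-CD3 and anti-CD28. Adding back about 1 ng/ml IL-12 will show whether its loss explains your result.

If you need to remove only IL-12 activity, buy a neutralising antibody, remembering that anti-p40 also blocks IL-23.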